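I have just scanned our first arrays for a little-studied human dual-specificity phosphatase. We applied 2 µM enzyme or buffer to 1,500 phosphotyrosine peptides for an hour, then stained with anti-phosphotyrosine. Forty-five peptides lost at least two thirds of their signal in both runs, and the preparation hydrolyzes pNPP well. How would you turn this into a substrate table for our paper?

For now, head the table "Candidate substrates showing reduced antibody signal". Enzyme that sticks to certain peptides could hide them from the antibody in every run, and a contaminant could act just as consistently. Activity on pNPP rules out neither.

Start by making a catalytic mutant and running it at 2 µM beside wild type and buffer. Score the well-stained spots as 1 − (treated signal / buffer signal). An inactive protein can produce a longer hit list than the active one, and there is no general false-positive rate to apply, so you need your own control. Don't simply subtract the overlap, since a cysteine mutant may hold on to true substrates.

Add one enzyme slide with 100 µM orthovanadate and another with 600 µM soluble phosphopeptide. The spots should stay bright, though that could also mean you have blocked binding.

Next, look for protein left behind by probing a treated slide with an antibody to your phosphatase. Put another treated slide and its buffer partner through 6 M urea for 20 minutes, 3 M urea for 20 minutes and water washes, then stain for phosphotyrosine. Spots that come back were masked. Those that stay dim have probably changed chemically.

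Your claim will rest mainly on seeing product. Order soluble versions of the strongest hits, one non-hit picked at random and a known substrate. Quench reactions at several times with 1% trifluoroacetic acid, and measure phosphorylated and dephosphorylated peptide by HPLC. Only the non-hit should remain unconverted.

For confirmed peptides, measure initial rates below and above KM and fit v = kcat[E][S]/(KM + [S]). If even your best kcat/KM is poor beside those of related enzymes, the preferred substrate may not be a protein, so try the non-protein substrates of its structural relatives. Keep any motif tentative until this work is done.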